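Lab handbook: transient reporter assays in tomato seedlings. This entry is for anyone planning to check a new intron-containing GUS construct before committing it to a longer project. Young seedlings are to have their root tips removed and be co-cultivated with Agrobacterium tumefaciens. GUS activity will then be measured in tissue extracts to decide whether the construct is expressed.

The usual choice is to extract the wounded root, but expression can lie elsewhere, so a working construct may be rejected. In ice plant seedlings aged three to five days, infected with EHA105 carrying pBISN1, cutting the root tip makes more seedlings stain. The stain appears mainly in cotyledons, and roots show none. That distribution is not established for tomato, so locate the signal first.

1. Infect one small batch at the age you intend to use. Age affects the pattern in ice plant, where seven-day-old seedlings rarely stain, and only in the hypocotyl.
2. Separate cotyledons, hypocotyls and roots. Keeping all three avoids throwing away the expressing organ.
3. Assay equal amounts of each by your intended method, so that a larger sample does not pass for a better one.
4. Use the intron-containing reporter throughout, because leftover bacteria cannot make active enzyme from it.
5. Do not record a failure on negative roots alone, since other organs may be positive.
6. Specify the organ with the strongest signal for the full harvest.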